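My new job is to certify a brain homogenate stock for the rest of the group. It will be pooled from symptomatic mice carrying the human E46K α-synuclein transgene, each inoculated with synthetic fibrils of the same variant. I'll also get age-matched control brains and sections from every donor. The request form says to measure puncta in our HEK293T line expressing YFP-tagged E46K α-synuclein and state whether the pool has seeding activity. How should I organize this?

These readings arise when seeds from the extract recruit the cell's tagged protein into aggregates that last until imaging. A dark well therefore reflects the reporter as much as the brain. With E46K fibrils passaged in E46K mice, the E46K line stays dark despite inclusions in the tissue, for reasons that remain unknown. Following the form could make me reject a good stock.

Full-length E46K,A53T cells detect this material, so I'll obtain those. I'll confirm aggregates in the donor sections, then precipitate confirmed donor extract, the pool and control extract with phosphotungstic acid. Each goes onto the double mutant, with E46K, wild-type and A53T cells alongside. Four days later I'll measure total aggregate fluorescence per cell, relative to control brain on the same line. I expect only the double mutant to respond. If nothing responds to confirmed tissue, I'll investigate my preparation and cultures.

The reporter won't suit every stock, so another fibril or mouse line means checking again. This certificate will rest on E46K,A53T and will name that line.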